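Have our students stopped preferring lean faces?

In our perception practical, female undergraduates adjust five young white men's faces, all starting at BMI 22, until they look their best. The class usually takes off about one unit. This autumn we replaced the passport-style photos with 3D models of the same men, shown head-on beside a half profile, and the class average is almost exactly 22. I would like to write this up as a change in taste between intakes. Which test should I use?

Best answer: A test between intakes would credit the students with a shift that your new display could produce by itself. Expect two-view 3D faces to be set around a unit and a half heavier than frontal photos, enough to cancel slimming from 22. Comparable groups of raters usually differ far less. Because intake and display changed together, your existing data cannot separate them.

Bring this year's class back and give everyone both versions in randomized blocks. Calculate each student's mean 3D setting minus her mean photo setting, then report the average difference with a confidence interval. Also test each version against 22. For the question about changing taste, compare this year's photo settings with earlier photo settings only.

If 22 is your slider's midpoint, careless responding would average there too. Shift the range on some trials and see whether the chosen BMI holds.

Avoid calling either result the true preference. Neither display is known to match real life better, and the size of the gap has only a narrow evidence base.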